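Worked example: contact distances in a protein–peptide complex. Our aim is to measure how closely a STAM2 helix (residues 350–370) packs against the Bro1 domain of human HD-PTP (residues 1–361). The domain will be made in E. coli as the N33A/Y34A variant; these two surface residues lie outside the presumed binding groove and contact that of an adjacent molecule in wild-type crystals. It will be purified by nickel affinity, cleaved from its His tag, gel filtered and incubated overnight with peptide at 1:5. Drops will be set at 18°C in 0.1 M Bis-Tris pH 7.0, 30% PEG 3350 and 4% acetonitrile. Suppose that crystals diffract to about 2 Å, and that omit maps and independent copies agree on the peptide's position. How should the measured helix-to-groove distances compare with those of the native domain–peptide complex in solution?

Let's first ask whether we fill the groove. At a typical 10 mg/mL, our 41 kDa domain is roughly 0.25 mM and the peptide 1.25 mM. Even after twofold dilution in the drop, a weakish Kd of 50 µM gives about 90% occupancy, and binding should equilibrate long before morning. Incomplete occupancy would mainly weaken the density anyway.

Could the mutations move the helix? They would have to reshape the groove, yet we are trimming two surface side chains outside it. Their evident effect is to stop a neighbouring molecule from blocking the site. Even a severalfold affinity change would leave us mostly bound, with essentially the same geometry.

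Then we have packing and cooling. Agreement between independent copies argues against a pose imposed by the lattice. Cryocooling contracts proteins by very roughly 1% or less in length, or 0.04 Å across a 4 Å contact, against coordinate errors of roughly 0.2 Å.

So we expect the measured distances to match the native solution complex to within a few tenths of an ångström for the ordered helix core, with no meaningful bias. Frayed ends and exposed side chains will be more mobile in solution.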